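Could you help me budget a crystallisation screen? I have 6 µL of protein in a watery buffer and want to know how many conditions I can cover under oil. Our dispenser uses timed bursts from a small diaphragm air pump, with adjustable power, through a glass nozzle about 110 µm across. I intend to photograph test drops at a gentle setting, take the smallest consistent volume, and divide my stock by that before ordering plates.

Measure at full power before ordering. Gentle pressure needs longer pulses for stable ejection, roughly doubling the minimum drop and halving your screen. Maximum pressure for 10 ms or less should give about 25 nL, or around 240 drops before handling losses.

Begin at 10 ms, find the shortest stable pulse, and size round drops with V = πd³/6. These figures come from one pump design, so compare a lower pressure using your nozzle and solution. If full power gives smaller stable drops, use it and budget from that measured volume.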